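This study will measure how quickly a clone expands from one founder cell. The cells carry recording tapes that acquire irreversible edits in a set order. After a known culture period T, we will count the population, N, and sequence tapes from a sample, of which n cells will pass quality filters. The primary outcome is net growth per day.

Primary analysis. We will estimate topology and node times jointly using SciPhy in BEAST 2, with origin T, tape-specific editing rates and unequal insertion probabilities. We will report r, birth minus death, with its 95% interval, because birth, death and sampling cannot all be identified separately.

Fallback. Should runtime be prohibitive, we will construct a UPGMA tree from order-aware distances, scale every branch by T/root height, and fit a birth-death-sampling model to those fixed times. This interval will exclude tree uncertainty. We will first check for early saturation or changing editing rates, which could invalidate scaling.

Excluded analysis. We will not re-date a fixed UPGMA topology with an editing model, since growth can come out over twice too high. An untested explanation is that uncorrectable grouping errors push divisions early.

Validation. The sampling fraction will be estimated as an effective parameter. Imposing n/N can distort growth and will serve only as a sensitivity run. As support for these choices is limited, every model, including time-varying ones, must give a population compatible with N and credible doubling times. For constant growth these are exp(rT) and ln(2)/r.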